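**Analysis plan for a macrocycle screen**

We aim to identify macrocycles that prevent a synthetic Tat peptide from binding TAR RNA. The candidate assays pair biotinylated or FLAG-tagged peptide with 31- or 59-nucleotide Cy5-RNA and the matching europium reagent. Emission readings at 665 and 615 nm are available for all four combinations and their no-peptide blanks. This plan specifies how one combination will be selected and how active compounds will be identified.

**Endpoint.** Each well will be summarized as R = emission at 665 nm / emission at 615 nm.

**Materials.** Peptides will contain the binding motif, a few native flanking residues and an N-terminal tag. RNAs will carry Cy5 at the 5′ end. Controls will comprise labeled and unlabeled bulge deletions and arginine substitutions, together with unlabeled wild-type partners.

**Primary selection rule.** A combination will qualify only if both labeled mutants shift R toward the blank, unlabeled wild types compete, and unlabeled mutants do not. Partial residual signal from mutant RNA is acceptable. If none qualifies, we will revise the tag or RNA length.

**Rationale.** Ranking the existing readings by brightness could select the assay least able to detect inhibition. Streptavidin can produce largely nonspecific Tat-TAR signal whichever partner bears biotin, and longer TAR can retain substantial signal without its bulge. We therefore expect to select the dimmer FLAG assay with 31-nucleotide RNA. Because support for this expectation is confined to this pair in one buffer, all four candidates will face identical tests.

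**Optimization.** Only a qualifying combination will proceed to peptide-RNA cross-titration, centered on 50 nM each. A separate antibody series around 2.5 nM will locate the point where excess suppresses signal. Macrocycles will incubate with the partners for 30 minutes, and plates will be read 30 minutes after antibody addition.

**Quality criterion.** We will require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5. The two groups will be uninhibited and competitor-treated wells, as blanks cannot establish displaceability.

**Confirmation.** Compounds that lower R will undergo gel shifts and cellular measurements of viability and Tat-dependent and Tat-independent transcription. We anticipate heavy attrition. Cellular potency greatly exceeding biochemical potency will be flagged as possible off-target activity.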